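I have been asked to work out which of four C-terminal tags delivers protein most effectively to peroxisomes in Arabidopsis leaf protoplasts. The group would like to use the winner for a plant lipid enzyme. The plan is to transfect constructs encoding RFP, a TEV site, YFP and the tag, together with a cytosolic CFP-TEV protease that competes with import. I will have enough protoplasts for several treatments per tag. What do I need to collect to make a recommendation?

The natural first move is to lyse everything, blot for RFP and reward the tag with the strongest uncut band. But I know how that goes in glucose-grown Saccharomyces. PTS1 and ePTS1 are indistinguishable on the membrane, while microscopy at high protease puts ePTS1 ahead by something like tenfold. It could be that protease is carried inside and cuts there, or only that the blot lacks sensitivity. I can't assume that plants behave the same way, but I have good reason to start with images.

Could I drop the protease and just look for dots? No. In yeast, PTS1-tagged VioE-YFP appears wholly peroxisomal and still makes around a third of the pigment seen with import blocked. I need the competition to expose slow entry.

So this is what I will do.

1. I will give each tag low, medium and high protease treatments, plus one with none, and keep the reporter DNA and incubation time constant.
2. I will include a peroxisome marker that I can separate from the other colors, and image living protoplasts by confocal microscopy without saturating the spots.
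3. I will measure mean RFP in peroxisomes and in cytosol, keeping the vacuole and chloroplasts out of my outlines. The first mean divided by the second is B.
4. I will compare tags among cells with similar CFP signals, starting at the high end. This comparison matters most, and a greater B means better import.
5. I will estimate the share imported before cutting as Bv/(Bv + 1 − v). The yeast value of 0.0085 won't do for v. Since so much of a protoplast is vacuole, I will measure peroxisomal volume as a share of peroxisomes plus cytosol.
6. I will check the order without protease, by timing the peroxisomal accumulation of the tagged lipid enzyme itself.

One blot will do to show that TEV cuts in these cells. My recommendation will go to the tag with the highest B that also holds up with the real enzyme.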